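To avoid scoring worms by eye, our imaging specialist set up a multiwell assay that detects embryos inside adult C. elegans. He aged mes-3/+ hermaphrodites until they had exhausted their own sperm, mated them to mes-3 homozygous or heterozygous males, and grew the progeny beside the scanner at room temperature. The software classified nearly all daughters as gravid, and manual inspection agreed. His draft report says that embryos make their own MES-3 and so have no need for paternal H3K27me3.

The scanner is reading correctly, but the cross cannot support his conclusion. Sperm depletion stops selfing without reproducing the maternal genotype reportedly needed for sterility, which is mes-3/+ together with homozygous fem-2(ts). From those mothers, unmarked sperm leave well over half of even the heterozygous daughters sterile. Maternal background and temperature therefore need examining before zygotic MES-3 gets the credit.

He should add positive-control wells using mes-3(bn35)/hT2-GFP; fem-2(b245ts). L4s placed at 24 °C will produce feminized daughters, and he should use GFP-positive ones shown to have no self-progeny. He should cross these to GFP-negative males or their GFP-positive brothers, both grown at 15 °C. The matings and offspring stay at 15 °C until the adults are scanned.

Across at least three independent runs, he should compare father types separately for homozygous and heterozygous daughters. If the control cross shows the effect while his original does not, the outcome depends on conditions. Little comparative evidence says which conditions are essential, so he should then vary the mothers and rearing temperature one at a time. For now, his report can claim fertility only for offspring of aged mes-3/+ mothers at the recorded room temperature.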